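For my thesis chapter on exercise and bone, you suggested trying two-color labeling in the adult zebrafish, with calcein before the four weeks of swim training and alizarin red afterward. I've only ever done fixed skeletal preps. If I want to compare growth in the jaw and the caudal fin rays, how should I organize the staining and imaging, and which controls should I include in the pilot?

I'd stain with calcein, image at baseline, train for four weeks, then stain with alizarin red and image again. Calcein marks the starting bone, so growth is the red-only mineral beyond the green boundary. Unlike your fixed preps, both stains go on live fish, with no bleaching or clearing.

Start with 0.2% calcein in system water, adjusted to about pH 7.2 because it is acidic, for 10 to 30 minutes in the dark. Rinse three times and allow an hour in clean water. Image the next day under buffered tricaine, around 160 mg/L, record standard length, and allow another day before training. Afterward, use 0.01% alizarin red S, also at neutral pH, for 15 to 30 minutes, and rinse the same way. Check that your animal protocol covers both.

Photograph the jaw ventrally in a slotted sponge and the fin spread flat, using GFP and red filter sets with fixed settings. Measure distances, since brightness depends on dye uptake. In the fin, measure from the green edge to the red tip on the same few rays in each lobe. On the jaw, calcein can also stain the dead caps of breeding tubercles, small skin spikes that shed periodically. Locate them in reflected light and keep them out of your green boundary, or shedding could look like lost bone label. Adult jaw growth may be too thin to see live, so plan on confocal imaging of dissected jaws or undecalcified sections. Fix briefly in neutral formaldehyde, store in the dark, and avoid acid or EDTA, which strip the labels.

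For the pilot, use about six trained and six untrained fish, matched for length, sex, feeding and handling. Add two each of unstained, calcein-only and alizarin-only fish for autofluorescence and bleed-through. The most useful extra control is two or three fish given both dyes a day apart, which shows what zero growth looks like. Check calcein retention in the bone at two weeks, too.

Compare each site with its own untrained control, because fin elongation and jaw thickening are different kinds of growth. Identify fish by their stripe patterns, and don't fin-clip them, since regeneration would swamp the training effect.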